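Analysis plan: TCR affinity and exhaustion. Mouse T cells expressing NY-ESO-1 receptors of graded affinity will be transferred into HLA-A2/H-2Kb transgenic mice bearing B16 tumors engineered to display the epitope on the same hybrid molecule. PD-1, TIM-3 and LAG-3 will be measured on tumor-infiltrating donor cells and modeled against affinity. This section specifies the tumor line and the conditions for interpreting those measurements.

We will use a single-chain trimer combining the human β2m leader, human β2m, native Y84 and H74L (mature numbering). A cysteine-free, 15-residue glycine-serine linker will connect epitope to β2m, and a 20-residue one will connect β2m to the anchored hybrid. Conventional versions with mouse β2m and Y84A or a disulfide trap are excluded because, on B16, they evoke no response from T cells that kill pulsed targets. Low marker levels could then reflect absent stimulation.

Before implantation, we will verify human β2m staining and specific killing, with an irrelevant-epitope trimer and a nearly nonbinding TCR as baselines. Unresponsive T cells will be retested at 2:1 on trimer cells and untethered-hybrid B16 pulsed with 10 µM NY-ESO-1 C9A peptide, both IFN-γ-pretreated. Specific killing restricted to pulsed targets will prompt construct review.

Is success assured? The design is recognized on B16, and these tumors grow normally in this strain without preconditioning. Recognition by unrelated TCRs cannot be assumed. Each receptor's markers will therefore be analyzed alongside its own killing results.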